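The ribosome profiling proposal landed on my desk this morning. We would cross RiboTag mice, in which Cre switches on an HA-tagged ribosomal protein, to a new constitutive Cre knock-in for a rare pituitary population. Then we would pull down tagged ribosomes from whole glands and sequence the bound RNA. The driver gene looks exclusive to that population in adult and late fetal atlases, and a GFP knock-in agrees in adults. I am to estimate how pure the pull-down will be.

Purity depends on which cells carry the switched allele, and that includes every descendant of any cell that recombined it. One early burst of Cre could tag ribosomes across the gland, leaving my pull-down looking much like the input. Both atlases start too late to exclude that, and the GFP only tells me about recent transcription.

Tnfrsf17 shows how large the error can be. Adults express it only in antibody-secreting cells, but embryos transcribe it briefly at the 4- to 8-cell stages, and constitutive Cre at that locus labels the animal throughout.

So my first task is to plot our gene in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and stages during and just after implantation. I will keep them separate, since averaging can bury a pulse, and I will not stop at a negative blastocyst.

Early transcripts would be a warning without being proof, and I would then propose CreERT2 induced in adults, with uninduced controls. Whatever the plot shows, I will check HA in pituitary, blood and liver from the first litter, alongside Cre-negative RiboTag littermates, before quoting any purity.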